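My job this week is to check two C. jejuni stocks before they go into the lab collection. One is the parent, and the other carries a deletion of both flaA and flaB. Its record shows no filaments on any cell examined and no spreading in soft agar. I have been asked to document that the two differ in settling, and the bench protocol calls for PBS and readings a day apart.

Settling data come from cells sticking together, helped by their flagella, and sinking out of the upper liquid. When flagella are only partly impaired, enough clumping can remain for a mutant to pass as normal in PBS or plain Mueller-Hinton broth. That is when I would try Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours, to uncover the difference.

This strain has lost both flagellin genes, though, and makes no filaments at all. There is no intermediate flagellar state for the buffer to conceal, and PBS is generally adequate for complete loss. I'll follow the bench protocol.

Each stock gets three glass tubes with 5 mL of PBS suspension at OD600 1.0. I'll take the top 1 mL for a starting value, leave the rest untouched at room temperature, and take another 1 mL from the top 24 hours later. The drop in OD, divided by the starting value and multiplied by 100, goes in the record. I expect the parent to settle and the deletion strain to remain almost entirely suspended.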